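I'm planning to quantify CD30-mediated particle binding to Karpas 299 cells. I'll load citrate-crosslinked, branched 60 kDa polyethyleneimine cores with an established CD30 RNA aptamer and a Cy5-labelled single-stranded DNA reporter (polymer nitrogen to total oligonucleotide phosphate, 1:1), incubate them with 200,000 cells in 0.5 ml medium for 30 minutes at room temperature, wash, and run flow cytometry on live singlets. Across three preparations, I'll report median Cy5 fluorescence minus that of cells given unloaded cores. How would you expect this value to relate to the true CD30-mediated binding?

I recognise this as the logic of antibody staining, where subtracting a blank works because the probe has little affinity for anything but its target and stays intact during incubation. Unloaded cores carry no Cy5, so they remove essentially only autofluorescence. I therefore need to ask whether these particles share those two properties.

My first worry is that polyethyleneimine sticks to negatively charged cells. That is how it transfects, but transfection mixtures usually have roughly five to ten nitrogens per phosphate. Here there is one, and only around half or fewer of those nitrogens are protonated at medium pH, while every phosphate is charged. Citrate adds further negative charge. I would expect neutral to negative particles with little free polymer. For sticking to distort the result seriously, it would have to rival multivalent aptamer binding on a line with very abundant CD30, which seems unlikely. Gating on live singlets also removes the stickiest dead cells and clumps.

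Then I wonder about integrity, since RNA is more fragile than an antibody and the dye is on a separate, noncovalently held strand. Substantial aptamer degradation or reporter loss would lower the signal. But oligonucleotides bind the polymer through many contacts, any unincorporated reporter is mostly washed away, and thirty minutes at room temperature is mild. Serum nucleases would be the main threat to unmodified RNA, so I would keep the binding medium serum-free.

I expect the corrected median to be well above zero and to track true CD30-mediated binding reasonably closely, with only a small upward contribution from nonspecific association. It is a relative measure of bound particles, so it will not give a receptor count. Cy5 particles carrying a scrambled aptamer at the same ratio would measure that residual, but I would not expect them to change the conclusion.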